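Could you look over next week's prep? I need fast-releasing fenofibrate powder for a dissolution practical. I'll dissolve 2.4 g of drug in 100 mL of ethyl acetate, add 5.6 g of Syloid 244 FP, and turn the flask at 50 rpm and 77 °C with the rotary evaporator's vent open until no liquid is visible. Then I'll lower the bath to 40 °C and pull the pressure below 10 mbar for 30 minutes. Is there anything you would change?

Your plan is sound. Fenofibrate at this loading in Syloid releases markedly more slowly when the bulk solvent is stripped off at 40 °C under vacuum than when it is boiled away at atmospheric pressure. In your procedure, the ethyl acetate boils off with the vent open, and the pump starts only after the visible liquid has gone. Your vacuum step is therefore just final drying, which is where vacuum belongs. Allow up to 30 minutes for the boiling stage, dry as you describe, and use the powder for the practical.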